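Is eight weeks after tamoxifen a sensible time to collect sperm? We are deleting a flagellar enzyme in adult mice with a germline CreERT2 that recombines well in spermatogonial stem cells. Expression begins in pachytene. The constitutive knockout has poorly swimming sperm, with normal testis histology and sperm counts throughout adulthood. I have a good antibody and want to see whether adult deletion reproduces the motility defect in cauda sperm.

The normal histology and sperm counts in your constitutive knockout settle this. Cells without your enzyme get through meiosis and become sperm in the usual numbers, so eight weeks is sensible.

A long wait causes trouble when spermatocytes need the deleted gene to survive. They can lose the protein within days, die, and go unreplaced, leaving mostly cells that escaped recombination. That calls for closely spaced collections right after dosing. Your deficient cells survive, so escapers have no such advantage.

What you need is time for recombined cells to reach the cauda. Mouse spermatogenesis takes about five weeks, and epididymal transit adds another one to two. Collecting in the first few days would give you sperm made before the deletion.

Go ahead at eight weeks, alongside Cre-negative littermates given the same tamoxifen. Record testis weight and sperm count, and measure motility with the same medium, temperature and incubation time for both groups. Stain sperm from each male for the enzyme too, because recombination efficiency varies between animals.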